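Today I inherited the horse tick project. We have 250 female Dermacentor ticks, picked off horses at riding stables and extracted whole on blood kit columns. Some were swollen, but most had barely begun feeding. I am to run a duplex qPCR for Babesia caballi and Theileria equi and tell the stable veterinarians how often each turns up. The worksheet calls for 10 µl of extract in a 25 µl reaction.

A quick run could report infected ticks as clean. Extracts of host-collected ticks, even flat ones purified this way, can block one target entirely without any warning Cq delay in other wells. Findings vary between labs, and I am extrapolating from Ixodes, so I need my own check. I will start at 2 µl per 25 µl, in duplicate, and challenge 40–50 negative extracts from all feeding stages with a spike of both targets. I will tally lost signals for each parasite and accept only a volume that loses none.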